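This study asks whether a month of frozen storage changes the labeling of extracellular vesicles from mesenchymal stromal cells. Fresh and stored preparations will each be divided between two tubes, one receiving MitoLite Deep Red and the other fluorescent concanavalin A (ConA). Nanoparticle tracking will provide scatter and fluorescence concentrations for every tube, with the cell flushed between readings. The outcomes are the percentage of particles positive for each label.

Stain all tubes in parallel using the ordinary single-dye incubations. Order of addition matters when ConA and MitoLite share a sample, where co-incubation can remove nearly all MitoLite detection and MitoLite should go first. Here each dye has its own tube, so that interference cannot occur and no staggered schedule is needed. Calculate each positive fraction as fluorescent concentration divided by scatter concentration, after confirming that dye-only blanks are clean. Report the stored-minus-fresh difference for each label, paired by preparation, with a confidence interval.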